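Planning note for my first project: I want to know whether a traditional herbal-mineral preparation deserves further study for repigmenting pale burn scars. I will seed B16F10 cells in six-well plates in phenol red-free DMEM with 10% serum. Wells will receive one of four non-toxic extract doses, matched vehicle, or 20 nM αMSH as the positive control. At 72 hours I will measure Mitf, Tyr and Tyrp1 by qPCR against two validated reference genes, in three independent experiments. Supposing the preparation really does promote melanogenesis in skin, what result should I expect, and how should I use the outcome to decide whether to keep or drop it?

If the preparation works in skin, I first need its active ingredient to reach my cells. An extract may leave insoluble minerals behind, and serum may bind what dissolves, so even four non-toxic doses could miss the relevant exposure.

Suppose it does get in. If it acts like αMSH, I expect Mitf to rise within hours, followed by Tyr and Tyrp1. By 72 hours the Mitf pulse may have passed, and crowded B16F10 cells in tyrosine-rich DMEM often start pigmenting on their own, narrowing the difference from vehicle. My positive control will tell me whether that pathway is still detectable, while the reference genes and independent repeats take care of ordinary measurement noise.

But pigment is several steps downstream of the RNA I am collecting. Tyrosinase has to fold, acquire copper, reach the melanosome and work at a suitable pH. A preparation could improve any of those steps and make much more melanin with all three transcripts flat, or even lowered. That is a particularly reasonable possibility for something containing minerals. The αMSH wells could respond perfectly while I missed it, because I never measure pigment, either in the cells or released into the medium.

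In a scar, melanocytes may also need to migrate in, respond to keratinocyte signals and hand over their melanosomes. A mouse melanoma monoculture does not reproduce those steps, so even a melanin assay covers only part of what could make the remedy work.

I therefore have no single qPCR result to expect from an effective preparation, and dropping it on flat transcripts would carry a substantial risk of a false negative. I will make melanin in cells plus medium my main readout, normalized to cell number and corrected with cell-free extract blanks, and use qPCR to help explain it. A dose-dependent rise in pigment will justify keeping the preparation whatever the transcripts do. No rise will count only against direct stimulation in these cells, and I would want a negative in a human melanocyte and keratinocyte model before dropping it as ineffective.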